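On at least one Agilent 6495 triple quadrupole with a Jet Stream electrospray source, most sartans give about ten times the [M+H]+ response with 1 mM ammonium fluoride in the mobile phase as with 0.1% formic acid. Defaulting to formic acid for positive mode, or dismissing the additive as a minor adjustment, can therefore cost an order of magnitude in signal.

Phenoxy acid herbicides and perfluorinated acids, measured as [M−H]−, differ by only about 20–40% between the additives, not necessarily in fluoride's favor. They differ from sartans in both structure and ion polarity, so this does not establish that the gain is unique to sartans. The cause is unproven: ammonium or fluoride could help ionization, or the benefit could come simply from removing formic acid.

1. Use 1 mM ammonium fluoride instead of 0.1% formic acid by default for sartans on this instrument. With 2 µL injections of solvent standards, quantification limits are a few tenths of a ng/mL. A tenfold improvement in quantification limits for real samples is unproven.

2. If your panel includes the herbicides or perfluorinated acids, one workable approach is to measure them in negative mode and the sartans in positive mode within the same run.

3. For wastewater, add labeled surrogates to 100 mL of filtered sample at pH 6.5–7.5 and load it onto a 150 mg mixed-mode weak anion exchanger. Rinse with 10 mL of water and dry. Remove neutrals and bases with 5 mL of methanol, then elute acids with 2 mL of methanol:ammonia (98:2, prepared from 7 M methanolic ammonia). Evaporate, adjust to 1 mL and add 20 µL of formic acid. In raw wastewater extracts, most acids stay within about 20% of their solvent response. The breakdown product valsartan acid is less suppressed than with a generic HLB cartridge but still loses about a third of its signal, so correct it with its labeled surrogate.

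4. To check your own case, inject 2 µL of extract spiked at 5–10 ng/mL in triplicate with each additive. Keep the column, gradient and source settings fixed, flush between additives, and widen acquisition windows in case retention shifts. Compare peak area and signal-to-noise for each compound's weaker transition. If ammonium fluoride improves signal-to-noise for the compounds that limit your method, use it. If it does not, use formic acid.

For other instruments or other positive-mode analytes, the gain is unknown, so run this comparison before choosing an additive. For sartans on a 6495 with Jet Stream, start with 1 mM ammonium fluoride.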